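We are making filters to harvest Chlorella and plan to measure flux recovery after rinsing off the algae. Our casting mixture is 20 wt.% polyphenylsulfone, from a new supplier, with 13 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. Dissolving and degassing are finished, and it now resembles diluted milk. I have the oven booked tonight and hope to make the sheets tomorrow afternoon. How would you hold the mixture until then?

Use a freezer at about −16 °C. Such mixtures demix with heat and are two-phase from 20 °C to nearly 200 °C, so expect no clearing in an oven. Tomorrow, let the sealed container reach 20–25 °C by itself, even if the contents have gelled. Once they are transparent and lump-free, cast without delay on unheated glass, taking advantage of the slow return of separation. One night may not suffice, and your grade is untested, so check sealed samples held cold and warm, including one chilled and returned to ambient.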